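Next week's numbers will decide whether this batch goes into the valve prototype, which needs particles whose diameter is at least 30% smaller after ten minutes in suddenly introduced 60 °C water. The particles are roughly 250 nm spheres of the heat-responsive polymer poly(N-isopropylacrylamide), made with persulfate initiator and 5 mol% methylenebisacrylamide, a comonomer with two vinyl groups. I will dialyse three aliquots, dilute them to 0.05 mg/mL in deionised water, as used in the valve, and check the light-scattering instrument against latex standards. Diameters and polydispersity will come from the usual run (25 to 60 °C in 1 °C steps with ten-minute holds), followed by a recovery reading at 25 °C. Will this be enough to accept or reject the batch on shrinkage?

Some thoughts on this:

The valve imposes a sudden temperature jump, whereas the usual run takes about six hours to reach 60 °C, so the question is whether both routes give the same diameter. Collapse time scales as radius squared divided by the network's diffusion coefficient. A radius of 125 nm and a typical coefficient of 10⁻¹¹ square metres per second give about two milliseconds. Sudden heating can form a dense skin that stalls shrinkage in bulk gels, but here even a thousandfold slowdown would mean only seconds. Both routes should reach the same state well within ten minutes.

Methylenebisacrylamide crosslinks the chains, which limits swelling and makes the core denser than the edge. At 5 mol% it may reduce the size change, but that is a real property of the batch, which the run will measure. The same crosslinks prevent the spheres from dissolving when cold or reorganising into different particles during slow heating, so heating rate should leave little mark on their size.

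Collapsed particles could stick together during the long holds and appear larger. However, persulfate leaves charged sulfate groups on the polymer, and their repulsion is barely screened after dialysis and dilution in deionised water. At 0.05 mg/mL, both aggregation and multiple scattering should be slight. Polydispersity and the recovery reading would help to reveal any clumping, and the medium matches that in the valve.

Heating also lowers the viscosity of water from about 0.89 to 0.47 mPa·s, so particles diffuse faster regardless of size. Left uncorrected, this would mimic shrinkage, but standard temperature runs apply the viscosity of water at each step. Ten-minute holds are ample for a cuvette to settle after a one-degree change, and the latex check covers sizing accuracy.

The measurement is very likely to reflect shrinkage after a sudden jump, and it should go ahead as planned. Accept the batch if the three aliquots show a diameter at 60 °C no greater than 70% of that at 25 °C.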